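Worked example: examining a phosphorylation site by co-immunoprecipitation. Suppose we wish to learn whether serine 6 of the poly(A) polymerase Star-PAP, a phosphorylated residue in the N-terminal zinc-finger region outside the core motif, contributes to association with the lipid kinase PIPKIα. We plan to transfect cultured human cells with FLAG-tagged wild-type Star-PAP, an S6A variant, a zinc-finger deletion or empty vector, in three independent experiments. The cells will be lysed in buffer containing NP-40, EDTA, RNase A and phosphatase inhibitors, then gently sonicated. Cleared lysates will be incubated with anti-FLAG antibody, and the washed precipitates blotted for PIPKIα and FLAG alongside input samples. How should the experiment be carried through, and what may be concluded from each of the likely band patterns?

The comparison depends on S6A removing a phosphorylation site while leaving the protein otherwise intact. One concern is that the substitution might damage the neighbouring zinc finger. To abolish binding that way, it would have to disturb zinc coordination or the packing of the finger. Serine 6 lies outside the core motif, close to the N terminus, and alanine is a small, conservative replacement, so unfolding is unlikely.

EDTA might also remove zinc during lysis. A folded finger generally holds its metal well during brief, cold handling, and all constructs meet the same buffer. Serious damage would show itself as poor PIPKIα recovery with wild type, so it is unlikely to be mistaken for a clean S6A effect.

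The experiment can proceed as planned. Equal amounts of lysate should be kept cold, with phosphatase inhibitors retained in the washes and protease inhibitors included. A few percent of each lysate is saved as input, and precipitated PIPKIα is normalised to precipitated FLAG using unsaturated exposures. Wild type should recover PIPKIα, while empty vector should give little or none. With RNase A present, that association is unlikely to depend on an RNA bridge.

If S6A and the deletion both lose PIPKIα despite comparable inputs and FLAG recovery, the zinc-finger region and serine 6 both contribute to association. Phosphorylation is then the likeliest explanation, and rescue by S6D or S6E, or loss after phosphatase treatment, would support it. If only the deletion loses binding, the region matters but serine 6 is dispensable under these conditions. Partial loss with S6A indicates a contribution, and increased recovery suggests an inhibitory role. If both variants bind normally, other regions suffice. No wild-type signal, or equal signal with empty vector, makes the run uninformative. Each positive result describes association in cell extracts, which may be direct or indirect.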